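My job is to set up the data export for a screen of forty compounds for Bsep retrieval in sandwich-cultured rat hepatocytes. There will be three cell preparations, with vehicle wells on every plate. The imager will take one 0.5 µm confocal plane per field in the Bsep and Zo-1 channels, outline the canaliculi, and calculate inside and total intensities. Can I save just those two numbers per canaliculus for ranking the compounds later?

Before discarding anything, I should ask what "inside" contains. It is one shallow cut through a compartment made of both surface and void. A sum over such a region reflects how much surface was caught as well as how much label it carried, and once the positions are thrown away I can't separate the two.

Here the surface is microvillar membrane and the void is lumen. In rat liver sections, inside/total is a weak detector of retrieval, probably because of that mixture. Cultures may differ, but I suspect that we would rank some active compounds as inactive and have no means of rescoring them.

I'll therefore save the images and two-channel profiles, 8 µm long, so that we can compare Bsep at the junctions with nearby cytoplasm while ignoring the center. The script will accept profiles on Zo-1 alone, with two resolved peaks differing by no more than 15%. It will export three Bsep sums, each covering both sides: M from 0.5 µm windows on the peaks, N from the next 0.5 µm outward, and F from 1 µm farther into the cell. A trial plate should show symmetric Zo-1 peaks, agreement between vehicle wells, and a drop with a known retrieval stimulus. If it does, we'll rank the compounds by their fall in M/(N + F).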